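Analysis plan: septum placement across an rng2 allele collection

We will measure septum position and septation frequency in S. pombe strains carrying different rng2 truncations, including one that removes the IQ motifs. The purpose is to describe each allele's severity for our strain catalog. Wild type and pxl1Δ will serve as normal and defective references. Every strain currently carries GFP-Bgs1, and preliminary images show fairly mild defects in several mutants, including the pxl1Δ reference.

Severity will be assigned with Bgs1 untagged. GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, so our mild reference probably understates Pxl1's contribution. The fusion reportedly also partly rescues rng2 lacking the IQ motifs. A tagged wild type cannot correct for this, because its septa are already centered.

1. We will prepare each genotype with and without GFP-Bgs1, hold other markers constant, and grow independent replicate cultures side by side.
2. All cultures will be stained with Calcofluor White so that scoring does not depend on a fusion.
3. We will measure cell length L and distance d from the septum to the nearest tip. Percent offset is 100 × (L/2 − d)/L. We will present its distribution and the fraction exceeding 10%.
4. Singly septated and multiseptated cells will be counted separately.
5. We will check the references. Untagged pxl1Δ should have roughly 30% of septa beyond the cutoff and nearly half its cells septated. Wild type should have almost no displaced septa.
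6. Each catalog value will be untagged mutant minus untagged wild type.
7. For each defect frequency, bias will be (tagged mutant − tagged wild type) − (untagged mutant − untagged wild type), with a confidence interval across replicates. Negative values indicate suppression, and positive values indicate aggravation.
8. To distinguish sliding from misplaced assembly, we will image a ring marker about every three minutes from spindle appearance, with Bgs1 untagged. Each marked strain will be checked against its unmarked mutant.

We will not assume that every allele is rescued. The pxl1Δ evidence is limited to one construct, and fusions can also do harm, as with Cdc15-GFP, which is lethal with pxl1Δ. Any allele available only with GFP-Bgs1 will be listed with that background and a warning that its severity may be understated.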